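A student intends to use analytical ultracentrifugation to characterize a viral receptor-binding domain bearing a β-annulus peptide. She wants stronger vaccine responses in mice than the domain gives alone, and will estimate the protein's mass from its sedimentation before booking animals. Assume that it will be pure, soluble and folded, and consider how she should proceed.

Question 1. Should she abandon it if it sediments as single chains?

No. One such fusion appears predominantly monomeric by light scattering yet is substantially more immunogenic in mice. Sedimentation likewise describes size, without measuring potency.

Question 2. Should she isolate the monomer for injection?

No. Scarce aggregates might carry the activity, so she should use the whole affinity-purified preparation.

Question 3. What should settle the choice?

Immunization should, although this policy hasn't been weighed against others. She should compare titers and neutralization with matched unfused antigen after priming and boosting, and advance a reproducible winner.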